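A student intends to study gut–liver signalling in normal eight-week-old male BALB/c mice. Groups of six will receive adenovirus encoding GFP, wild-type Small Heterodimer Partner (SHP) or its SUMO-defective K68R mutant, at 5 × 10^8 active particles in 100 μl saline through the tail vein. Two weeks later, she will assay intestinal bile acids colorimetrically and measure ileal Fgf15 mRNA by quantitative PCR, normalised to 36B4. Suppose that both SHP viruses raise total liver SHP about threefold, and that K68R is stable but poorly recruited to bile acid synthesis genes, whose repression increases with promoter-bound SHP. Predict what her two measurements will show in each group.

I'll trace this from liver to gut. Tail-vein adenovirus mainly transduces hepatocytes, so the ileum should respond to the bile it receives. Extra wild-type SHP puts more repressor on Cyp7a1 and Cyp8b1, reducing synthesis. Two weeks allows substantial turnover of a mouse's bile acid pool, so less should reach the intestine, giving less ileal FXR activation and less Fgf15 transcription.

K68R adds little repressor to those promoters, but these mice still have their own SHP, so normal repression should continue. Could the mutant interfere with it and push bile acids above control? It would have to displace native SHP or sequester a limiting partner. A poorly recruited protein is a weak competitor at the promoter, and a threefold total implies only about two mutant molecules per native one, averaged over the liver. Sequestration is possible, but nothing given suggests that this modest excess would exhaust a partner.

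I also wonder whether feedback could erase the wild-type effect. Falling FGF15 and hepatic FXR activity would relax repression, including in untransduced cells. However, viral SHP transcription does not depend on bile acids, and this compensation requires a reduced bile acid signal to sustain it. I would expect it to soften the decrease without reversing it.

Finally, the colorimetric assay measures total bile acids, whereas Fgf15 responds to their composition too. Could the two disagree? Repressing Cyp8b1 tends to shift the pool from cholate towards muricholates, some of which antagonise FXR, so that would reinforce the fall in Fgf15.

I predict that GFP mice will set the baseline, and wild-type SHP mice will have lower intestinal bile acids and lower ileal Fgf15 relative to 36B4. K68R mice should be close to GFP on both measurements, perhaps slightly lower through residual recruitment, and above the wild-type SHP group.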